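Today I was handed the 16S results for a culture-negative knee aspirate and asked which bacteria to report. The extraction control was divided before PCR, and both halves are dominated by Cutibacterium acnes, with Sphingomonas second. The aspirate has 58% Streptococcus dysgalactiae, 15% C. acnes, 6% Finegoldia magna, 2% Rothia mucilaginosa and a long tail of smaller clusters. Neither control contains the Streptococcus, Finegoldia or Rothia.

C. acnes leads both control reactions and also appears in the aspirate, so I can see how high background reaches within the specimen itself. I need that because rarer contaminants, at a copy or less per reaction, land in tubes at random. Rothia could easily have missed both controls. Its being a believable human organism doesn't help, as many contaminants come from skin or mouths.

After removing clusters under 50 reads, I check each control's top five contaminants against the aspirate. C. acnes is the largest, making my upper line 15% and my lower line a fifth of that, 3%.

Streptococcus clears the upper line, so I accept it. Finegoldia falls between the lines and is absent from the controls, so I write "likely present". That wording stays, because stray contaminants occasionally approach the dominant one. Rothia and the tail are omitted, although some could be real.

I cannot tell whether C. acnes is also in the joint. The one-fifth factor is only a starting value, so I'll request a diluted, staggered mock community on this reagent lot.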